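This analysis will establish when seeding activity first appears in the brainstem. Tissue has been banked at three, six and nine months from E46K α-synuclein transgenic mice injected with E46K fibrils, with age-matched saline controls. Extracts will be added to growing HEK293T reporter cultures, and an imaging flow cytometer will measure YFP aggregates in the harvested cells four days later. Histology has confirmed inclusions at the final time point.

All time points will be tested on full-length E46K,A53T α-synuclein–YFP. A reporter with only the matching E46K mutation could make the entire course look negative, possibly because slow aggregates cannot keep up with cell division. Changing the instrument does not remove that risk. E46K is retained for compatibility with the seed, and A53T is added to accelerate aggregation. Since support for this choice is limited, we will first run both reporters on inclusion-positive tissue, judging each against its own saline-control background, before interpreting any early negatives.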